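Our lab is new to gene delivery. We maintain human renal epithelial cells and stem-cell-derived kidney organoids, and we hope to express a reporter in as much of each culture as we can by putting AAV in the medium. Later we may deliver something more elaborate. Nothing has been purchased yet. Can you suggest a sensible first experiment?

Make AAV6 your starting capsid. On renal monolayers, the usual choices, AAV2 and AAV9, tend to leave roughly nine cells in ten or more unlabelled, whereas AAV6 leaves few. Its advantage appears to extend to organoids, although support there is limited to a little imaging, so verify it yourself.

Buy matching reporters in AAV6 and AAV2. Determine cell numbers from spare cultures and supply 100,000 vector genomes for every cell, keeping untreated controls. Leave each organoid whole in a separate low-adhesion well.

Three days later, take images and run dissociated samples through a cytometer, recording the share of viable single cells above control fluorescence. Cut sections from additional organoids to inspect their centres, identifying proximal tubules with LTL and podocytes with PODXL. Consider smaller organoids, longer expression or a new genome design only after this comparison.

When you move to your real cargo, find the minimum useful dose and check for cell death and injury. Something like a two-vector editor will probably succeed in far fewer cells than a reporter, so track its function over several weeks.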